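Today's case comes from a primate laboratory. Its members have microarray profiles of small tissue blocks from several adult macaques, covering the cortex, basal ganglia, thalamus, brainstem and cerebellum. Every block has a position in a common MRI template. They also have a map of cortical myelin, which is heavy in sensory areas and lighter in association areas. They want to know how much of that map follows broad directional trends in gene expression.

Your instinct will be to pull out the cortical blocks first. Keep every block until the trends have been estimated. Cortex is fairly uniform in expression, so by itself it offers weak clues to direction. Partial least squares (PLS) seeks expression that covaries with position, and the large contrasts between structures can help it find axes that continue through the cortex.

Remove animal effects across all structures together, since normalizing each separately would erase those contrasts. Let X be centered expression and Y be standardized (|x|, y, z), which pools the hemispheres. Choose the number of components by cross-validated prediction of position, refit on every block, and compute scores T = XR, where R is the fitted rotation matrix.

Now take the cortical scores, interpolate them onto the surface, and average scores and myelin within the same parcels. Regress myelin on all the components jointly, checking against spin tests and a coordinates-only model.

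The evidence for this advantage is thin and comes from humans. For macaques, fit a cortex-only version too and bootstrap the difference in R².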